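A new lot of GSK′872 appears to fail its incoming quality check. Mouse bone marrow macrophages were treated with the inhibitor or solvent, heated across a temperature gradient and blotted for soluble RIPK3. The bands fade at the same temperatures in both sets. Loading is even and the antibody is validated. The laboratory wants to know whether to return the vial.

Keep the vial for now, because good GSK′872 is expected to give this result. Although it binds and inhibits purified RIPK3, it does not detectably stabilize the endogenous mouse or human protein in cellular thermal shift assays, even at 20 µM. The reason is unknown, and few cell types have been examined. A trusted lot run alongside will show whether your macrophages behave likewise.

Base this and future lot checks on recombinant mouse RIPK3 kinase domain.

1. Prepare 25 µl reactions containing 6–12 µg protein, SYPRO Orange and either solvent, 30 µM new inhibitor or 30 µM trusted inhibitor.

2. Ramp from 25 to 80 °C at 1 °C per minute. Trim each trace after its peak, fit a Boltzmann sigmoid and compare melting temperatures.

3. Test both lots at 1 µM in an ADP-detection assay, starting with 10 nM RIPK3 and 10 µM ATP for four hours.

Active material should both stabilize and inhibit the enzyme. Question the new lot if it falls short where the trusted lot works.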